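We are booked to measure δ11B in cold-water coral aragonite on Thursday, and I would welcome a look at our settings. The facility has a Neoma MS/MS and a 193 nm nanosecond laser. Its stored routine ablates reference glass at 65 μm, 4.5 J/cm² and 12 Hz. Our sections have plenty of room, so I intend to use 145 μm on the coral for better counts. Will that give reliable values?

Your values would probably be too high. Older instruments and plasma-loading theory suggest that an oversized sample beam lowers δ11B, but on this setup it tends to raise it.

Try 65 μm on your lowest-boron section. If the counts are inadequate, enlarge the coral and glass beams together, keeping them within 10 μm and all other laser settings identical. Match the diameters even where the aragonite ablates faster, because equal mass is the wrong target. The rise is not yet widely tested, so include a known carbonate to verify your final settings.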